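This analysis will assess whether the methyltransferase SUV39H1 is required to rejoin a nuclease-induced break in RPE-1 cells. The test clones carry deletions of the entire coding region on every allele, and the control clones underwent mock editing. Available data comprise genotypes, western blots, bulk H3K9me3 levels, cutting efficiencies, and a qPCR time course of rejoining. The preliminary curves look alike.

Rejoining will be compared directly between genotypes. Unchanged repair is ambiguous after a knockdown, because residual protein can still collect at one break despite a faint western band. These clones have no coding sequence from which to make SUV39H1, so ChIP for residual occupancy is unnecessary. We will normalize rejoining to initial cutting, treat independent clones as replicates, and report the difference at each time with its confidence interval. If the intervals exclude a prespecified meaningful defect, we will conclude that these cells do not require SUV39H1 to rejoin this site.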